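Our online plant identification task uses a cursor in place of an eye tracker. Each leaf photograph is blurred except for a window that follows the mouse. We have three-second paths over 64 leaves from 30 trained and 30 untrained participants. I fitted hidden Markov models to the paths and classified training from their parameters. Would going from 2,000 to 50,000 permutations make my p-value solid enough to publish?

**Best answer:** Extra permutations only sharpen the p-value for the fits you happen to have. Like brief gaze records, brief cursor paths can give different models depending on random initialization. A new seed may carry your result across the significance threshold, and pooling 64 leaves does not guarantee protection.

Spend the computing time on refitting instead. Fix ten or more seeds before looking, and rebuild every model under each with the same state count and ordering. Cross-validate each leaf, starting with just the first principal component. Learn the scaling, component and classifier inside the training folds, without scaling the groups separately. Then repeat that cross-validation for 2,000 shuffles of participants' labels per seed.

Look at the shuffled scores first. With your equal groups they should average roughly 50%, and a clear excess calls for a leakage check.

Your paper should list mean and median accuracy, shuffled accuracy and p for all seeds. I cannot say how much cursor data will vary, but that table will show you. If significance is inconsistent, call the finding fragile.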